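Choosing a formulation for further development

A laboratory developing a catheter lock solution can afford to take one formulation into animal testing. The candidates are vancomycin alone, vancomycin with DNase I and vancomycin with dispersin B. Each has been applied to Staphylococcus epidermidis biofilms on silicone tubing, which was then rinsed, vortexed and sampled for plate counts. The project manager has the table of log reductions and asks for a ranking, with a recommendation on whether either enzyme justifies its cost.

A ranking by log reduction assumes that a colony represents the same number of survivors under every formulation. In fact, CFU = N/k, where N is the number of viable cells and k is their mean number per colony-forming particle. Vortexing can leave staphylococcal aggregates intact, whereas enzymes may split them. A tenfold drop in k cancels a full log of additional killing, so the best formulation could be ranked last. Establish that the counts are comparable before ranking them.

1. For each enzyme, run vehicle (V), enzyme alone (E), vancomycin alone (A) and the combination (C). Count the drained lock solution and rinses as well as the tubing.

2. Calculate E − V from mean log10 counts. A positive difference suggests dispersal. Zero does not exclude it, since released cells can be washed away.

3. Calculate (C − A) − (E − V) and its confidence interval. A negative interaction supports added killing only when dispersal raises counts similarly in the presence and absence of vancomycin.

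4. Image the upper, middle and basal layers of the biofilm, comparing cluster areas and numbers of single cells. Stain each enzyme's target to verify degradation.

5. Inspect the suspensions that go onto the plates. This is the most important step. Where clumping differs, wash out the vancomycin, split the samples from all arms and mildly sonicate one half. Use conditions at which counts level off without injuring a dispersed control culture, and confirm that particle sizes match.

6. Rank the formulations by total counts at matched dispersion, with confidence intervals, and weigh any advantage against cost.

The adjustment and the recovery procedure rest on reasoning and must be validated in the tubing model. An enzyme that still leaves counts unchanged has shown no detectable extra killing. If only the original table is available, mark the ranking as provisional, because equal or higher counts establish neither that an enzyme is useless nor that it has a hidden benefit.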